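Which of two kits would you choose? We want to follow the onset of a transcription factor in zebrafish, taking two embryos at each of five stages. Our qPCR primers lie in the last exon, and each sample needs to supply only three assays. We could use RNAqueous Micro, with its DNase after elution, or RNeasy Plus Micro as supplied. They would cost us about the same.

Best answer: Most people would worry about yield, but three assays need little RNA and the kits recover comparable amounts.

What matters more is that you want to see a signal rise from nothing, using a detector that also responds to something present all along. Any of that material escaping purification creates a false baseline. Your primers amplify the gene itself, so residual DNA could make transcription seem to start before it does.

You can't rank the kits from their descriptions. With two embryos, the RNeasy gDNA Eliminator column takes out almost all genomic DNA without an enzyme. The RNAqueous DNase leaves more, and digesting again still leaves some. The cause is unknown, and this is a thinly supported default, not a rule about columns and enzymes.

Choose RNeasy, and check your youngest and oldest stages, because older embryos bring more DNA and might overload the column. Run 2 ng of unconverted RNA with primers for an ordinary gene and for a multicopy repeat, alongside no-template controls. The gene can stay blank while the repeat still detects DNA. Accept a faint repeat signal as a trace, but if the gene amplifies too, add a heat-labile double-strand-specific DNase and repeat both assays.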